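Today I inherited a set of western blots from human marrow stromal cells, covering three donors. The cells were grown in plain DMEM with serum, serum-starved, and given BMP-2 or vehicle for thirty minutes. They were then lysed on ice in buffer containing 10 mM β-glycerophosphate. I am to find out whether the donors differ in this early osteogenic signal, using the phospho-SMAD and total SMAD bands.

These bands record phosphorylation in the living cells up to the moment of lysis. I would worry if β-glycerophosphate had been in the culture medium, where release varies with donor, culture age and feeding, and the freed phosphate alters osteoblast markers. Here it appears only in the lysis buffer, as a phosphatase inhibitor, so no growing cell encountered it. I'll divide phospho-SMAD by total SMAD and compare against each donor's vehicle as usual. Laboratories differ on how much the phosphate source matters in culture, so I'd check medium phosphate if we later run mineralization experiments.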